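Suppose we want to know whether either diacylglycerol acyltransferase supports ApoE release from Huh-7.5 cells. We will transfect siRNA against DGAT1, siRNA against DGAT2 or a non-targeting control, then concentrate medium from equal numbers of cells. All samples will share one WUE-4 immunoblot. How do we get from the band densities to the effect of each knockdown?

Within the linear range, a lane's signal is S = A × r, where A is the ApoE loaded and r is its average signal per molecule. Therefore:

S(knockdown)/S(control) = [A(knockdown)/A(control)] × [r(knockdown)/r(control)].

We want the first bracket, so the second must equal one. However, sialic acid lowers r for Huh-7.5 ApoE probed with WUE-4, even when the protein is denatured. If a knockdown increased sialylation, release could seem to fall without changing. Sharing a membrane does nothing to equalize this term.

We must therefore remove the sialic acid from all three groups. Treat each concentrate with neuraminidase for one hour at 37°C before electrophoresis, with a parallel aliquot receiving only buffer. Confirm that the slow bands collapse into a faster one, then form the ratios from the digests.

Is that certain to give the true ratio? We can rely on digestion to remove sialic acid and improve detection. How faithfully the resulting signal tracks amount has not been established. Judge each knockdown by its digested ratio, reported as a relative signal.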